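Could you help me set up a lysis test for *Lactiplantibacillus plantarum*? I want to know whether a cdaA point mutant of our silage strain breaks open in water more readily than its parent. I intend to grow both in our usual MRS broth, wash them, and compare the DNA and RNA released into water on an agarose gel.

Using only the everyday broth is the normal choice, but it would leave two matching lanes hard to interpret. In cefuroxime-sensitive, partially defective cdaA mutants of *Lactococcus lactis*, growth with added NaCl suppresses later water lysis even in washed cells. A medium effect hasn't been established for your species, so try two media before committing.

Grow both strains in MRS and in unsalted glucose-yeast extract (GY) broth, which takes 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter. When each culture nears an OD600 of 0.5, pellet 1.5 mL. Give it one wash in 0.1 M K2HPO4 (pH 6.5) plus 10 mM MgSO4 and another in a tenfold dilution. Resuspend in 100 µL of pure water, and start the centrifuge within 1 minute. Run 20 µL of all four supernatants on the same gel.

If the MRS cultures show a clear difference between mutant and parent, stay with MRS. If the difference appears only after growth in GY, move the assay to GY.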